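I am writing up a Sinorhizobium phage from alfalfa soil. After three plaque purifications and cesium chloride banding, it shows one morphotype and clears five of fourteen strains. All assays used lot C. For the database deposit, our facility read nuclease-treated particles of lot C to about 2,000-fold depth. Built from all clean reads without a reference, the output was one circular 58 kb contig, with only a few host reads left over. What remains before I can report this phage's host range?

A host range assay measures everything infectious in the stock, so its result belongs to one phage only when the stock contains one. That becomes a concern when purity rests on plaques, a band and micrographs, all of which two similar-looking phages can pass through together. It also matters when someone has kept just the best contig from an assembly.

Your deposit data already answer the question. The assayed lot was sequenced deeply, all clean reads went into the assembly, and one genome accounts for the viral reads. Treat lot C as one phage within the detection limit. You need no marker PCR or further purification, and can finish in the standard way.

1. Grow all fourteen strains and the isolation host to a comparable growth stage, and prepare soft agar lawns under the same conditions.
2. Spot a tenfold dilution series of lot C on each, alongside a buffer control. Look for separate plaques at higher dilutions, since concentrated lysate can kill cells without yielding progeny.
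3. Plate the countable dilutions in full overlays, using three independent cultures per strain.
4. Calculate the titer as plaques multiplied by the fold dilution and divided by the milliliters plated. Efficiency of plating is the titer on the test strain divided by the titer on the isolation host.
5. If a strain clears but gives no plaques, infect it in liquid and titer samples on the isolation host at the start and after incubation. Include a cell-free control. A clear rise demonstrates productive infection.
6. Tabulate each strain as a productive host, as cleared without detectable multiplication, or as unaffected under your conditions.

In the paper, state the sequencing depth and the fraction of reads that map to the genome, and note that the same lot served for the assays. Then report the productive strains as this phage's host range within your panel.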